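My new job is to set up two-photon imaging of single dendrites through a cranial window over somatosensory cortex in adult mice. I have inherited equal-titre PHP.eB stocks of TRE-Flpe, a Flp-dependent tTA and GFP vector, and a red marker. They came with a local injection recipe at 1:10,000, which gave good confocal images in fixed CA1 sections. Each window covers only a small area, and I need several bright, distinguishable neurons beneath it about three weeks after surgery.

The usual move would be to copy the CA1 recipe, but that could leave my windows nearly empty despite good infection. Cells turn green only when background Flpe expression flips an amplifier and sets off positive feedback. How readily that happens depends on the cell type, whichever microscope I use.

For cortex I should begin near 1:300 driver:amplifier, about thirty times more driver than I inherited. I will mix 3 µl of the GFP amplifier, 1 µl of hundredfold-diluted driver and 1 µl of twofold-diluted marker. Before committing to windows, I will inject 250 nl of 1:100, 1:300 and 1:1,000 mixtures in replicate, with only the driver differing.

At three weeks I will count green cells among red neurons and pick the ratio that separates dendrites slightly off centre. Strong red with little green means I need more driver, while weak red points to delivery or tropism. If fields are crowded, I will reduce the driver alone, because thinning everything lowers genomes per cell and activation falls nonlinearly. During prolonged imaging I must also watch for tTA or Flpe toxicity.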